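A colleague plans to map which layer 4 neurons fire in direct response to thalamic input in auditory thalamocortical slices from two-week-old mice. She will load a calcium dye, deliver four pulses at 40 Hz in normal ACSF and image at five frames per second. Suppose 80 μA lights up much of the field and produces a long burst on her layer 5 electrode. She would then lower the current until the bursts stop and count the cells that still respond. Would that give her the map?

It could leave her with an almost empty one. Those bursts are UP states, and in this preparation they can begin at lower currents than detectable short-latency spiking. The evidence for that ordering is limited, but she can check it by stepping through 10–150 μA and scoring early spikes and bursts separately. Counting at 80 μA would also mislead, because most responders fire only during UP states.

I would keep a current, typically 50–100 μA, that evokes UP states on consecutive trials in normal ACSF but not in high-divalent ACSF. That solution contains 4 mM Ca²⁺ and 4.2 mM Mg²⁺, with chlorides replacing phosphate and sulfate salts. Once the bursts are gone and the early field potential remains, she can image, expecting roughly a tenth to a fifth as many responders. She should patch some to confirm monosynaptic timing and exclude antidromic firing.

Suppression can silence direct responders even with the field potential intact. My recommendation is to image under suppression and report a possibly biased subset of the directly driven cells.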